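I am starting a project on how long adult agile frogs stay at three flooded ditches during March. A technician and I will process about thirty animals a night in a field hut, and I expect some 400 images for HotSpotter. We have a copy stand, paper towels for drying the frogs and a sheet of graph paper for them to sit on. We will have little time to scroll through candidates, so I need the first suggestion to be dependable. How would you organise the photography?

Swap the towels and graph paper for a rinsing bath and an unpatterned tray holding enough clean, amphibian-safe water to cover a frog. A grid offers false matches, and so do the shadows of skin bumps and muscles, which survive drying. Underwater, those shadows and the gloss mostly disappear.

After rinsing, your technician should take the frog by its ankles, immerse it briefly with its back upwards, and guide the legs gently rearwards. They must remain untwisted and a little bent, with fingers clear of the shin bands. Do not skip the hold, because sitting frogs hide their leg pattern and swimming frogs keep rearranging it. With loose frogs, expect roughly one true match in five to miss first place.

Set the camera square to the back, block direct light, disable the flash and let the ripples die. Renew dirty or bubbly water. In HotSpotter, select the entire animal in a consistent orientation.

Experience is limited to one population, so see where verified recaptures rank in your full catalogue before trusting first suggestions alone.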